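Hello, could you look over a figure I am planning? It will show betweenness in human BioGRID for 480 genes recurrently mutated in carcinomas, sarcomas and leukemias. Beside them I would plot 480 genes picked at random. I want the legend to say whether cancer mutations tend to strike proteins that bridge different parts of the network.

Your cancer list will be rich in particular processes, and in this network functional composition explains part of the gap from random genes. Matching for it narrows most gaps and can reverse one, but expect betweenness to stay high for cancer-mutated genes.

Make 1,000 non-disease sets of equal size, refining each through single-gene swaps that lower the summed squared difference from your list's GO biological process counts. Plot these alongside 1,000 random sets, with empirical p-values at each quartile. Take the legend's claim and effect size from the matched comparison.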